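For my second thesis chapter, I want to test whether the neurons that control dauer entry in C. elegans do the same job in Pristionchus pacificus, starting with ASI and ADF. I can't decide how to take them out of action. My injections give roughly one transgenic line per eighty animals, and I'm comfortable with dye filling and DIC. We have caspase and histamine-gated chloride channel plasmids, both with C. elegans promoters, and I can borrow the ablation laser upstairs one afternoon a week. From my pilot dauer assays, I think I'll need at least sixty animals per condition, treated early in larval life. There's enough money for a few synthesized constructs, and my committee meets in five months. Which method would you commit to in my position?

I'd commit to the laser. Your C. elegans promoters may label different cells in Pristionchus, and validating replacements at your injection rate could consume all five months.

- Spend three sessions practicing on newly hatched J2s (J1 stays in the egg), identifying cells by DIC using P. pacificus anatomy. Its dorsal DiI trio is probably ADF, ASK, ADL from front to back, with ASI unfilled, so copying C. elegans labels would kill ADL instead of ASI. These are provisional adult identities, especially ASI, so check in larvae that the posterior cell has ADL's DiO uptake and branched axon. Verify ASI kills by DIC.
- Compare bilateral ASI plus ADF kills with mock-treated siblings first. At ten verified kills weekly, sixty takes six weeks. Add single ablations afterward.
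- Use mildly dauer-inducing conditions so shifts in either direction show, and score blind.

Meanwhile, spend the synthesis money on Pristionchus promoter reporters. If one proves specific in young larvae, use it to drive codon-optimized caspase, your fallback if laser throughput disappoints. Save histamine silencing for timing questions, since it needs its own validation.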